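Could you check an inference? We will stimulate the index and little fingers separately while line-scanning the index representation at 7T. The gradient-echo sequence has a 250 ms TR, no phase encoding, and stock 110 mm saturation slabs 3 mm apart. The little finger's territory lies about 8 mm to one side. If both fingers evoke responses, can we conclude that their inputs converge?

Your inference locates a signal solely by assuming that its surroundings are silent. Yet thick suppression bands have proportionately soft borders, and without encoding, whatever escapes them is indistinguishable from the target. The little finger's own cortex could therefore supply the second response, mimicking convergence.

Stock slabs can leave a line several times their gap. A +4 mm setting produces 7–9 mm in some labs, while others need a negative gap for that width. Before interpreting anything, image your line with phase encoding at functional timing, alongside an unsaturated reference. Descend from +3 or +4 mm, continuing into overlap only while sufficient centre signal survives, and check what remains over the little finger's territory. Tightening these slabs costs index signal too. If you cannot exclude the neighbour at a usable temporal SNR, switch to thin, sharp inner bands with thick outer bands, which can achieve roughly 4 mm.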